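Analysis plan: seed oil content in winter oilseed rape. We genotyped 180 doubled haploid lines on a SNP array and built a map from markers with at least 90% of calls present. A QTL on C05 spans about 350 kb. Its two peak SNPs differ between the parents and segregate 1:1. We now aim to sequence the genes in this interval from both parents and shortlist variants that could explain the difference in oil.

We will first establish whether both parents possess the interval. Even clean SNPs can sit within a lost segment, probably because their probes read the A homoeologue, although that mechanism is inferred.

We will restore filtered markers, sort them physically, and seek neighbours failing together in one parent and the same half of the lines. We will then Sanger sequence each parent using primers that bind both subgenomes and flank distinguishing bases. Double peaks there indicate both copies, while A-only peaks suggest C loss. Allele comparison will proceed only where both parents retain C.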